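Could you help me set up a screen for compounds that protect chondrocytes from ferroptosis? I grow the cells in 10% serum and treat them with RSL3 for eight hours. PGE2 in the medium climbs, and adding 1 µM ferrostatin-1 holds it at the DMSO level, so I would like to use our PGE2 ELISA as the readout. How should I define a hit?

Most people would pick compounds that restore the DMSO value, but that also rewards general prostaglandin suppression, which even ferrostatin-1 can cause. Validate the readout first. Run DMSO and ferrostatin-1, each with and without RSL3, plus cell-free medium. RSL3 wells must exceed both DMSO and that medium, or reduced consumption could explain the signal. Then test the drug-by-RSL3 interaction on log PGE2. Co-treatment divided by drug alone should be near one and clearly below RSL3 divided by DMSO. Score library compounds the same way, require quantifiable drug-only values, and confirm survival directly.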